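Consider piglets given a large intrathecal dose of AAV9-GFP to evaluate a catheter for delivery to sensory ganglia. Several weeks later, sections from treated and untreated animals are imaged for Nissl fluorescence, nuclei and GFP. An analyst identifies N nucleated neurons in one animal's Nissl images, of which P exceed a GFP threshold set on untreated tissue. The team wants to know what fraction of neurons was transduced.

Start with how a cell enters the count. Nissl dyes label ribosomal RNA, and that staining can disappear in heavily transduced neurons. This occurs in mice, and it needs checking in pigs.

Suppose the sections contain T neurons, a fraction p are positive, and a fraction m of those positives are unstained. Then P = Tp(1 − m) and N = T(1 − pm), giving

P/N = p(1 − m)/(1 − pm).

The bias is downward. If p were 0.60 and m were 0.20, the count would give about 0.55.

Both totals lack the same Tpm cells, which are still green. Therefore, overlay the outlines on unsaturated GFP images and count the unoutlined, above-threshold cells with neuronal morphology and a nucleus. Their number, A, estimates Tpm, so

p ≈ (P + A)/(N + A).

Give P/N too, because this estimator rests on reasoning alone. It assumes that no neurons lack both signals, which another neuronal marker can check.

Finally, T excludes neurons already replaced by satellite cell nodules. Score those lesions blind on adjacent hematoxylin and eosin sections. If they are present, p describes the remaining neurons, and quantifying the loss requires stereology.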